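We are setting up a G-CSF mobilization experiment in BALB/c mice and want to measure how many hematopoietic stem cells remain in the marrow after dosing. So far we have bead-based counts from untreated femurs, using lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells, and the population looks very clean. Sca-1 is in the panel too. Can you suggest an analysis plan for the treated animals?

G-CSF lowers CD201, so your gate could score resident cells as having left. The same false depletion occurs four hours after LPS in C57BL/6 mice, where Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ counts appear steady.

That stability may not transfer to G-CSF, and BALB/c stem cells express Sca-1 weakly. Pilot a time course, counting live Lin⁻ c-Kit⁺ CD48⁻ CD150⁺ singlets against beads, both with and without requiring Sca-1. Track CD201 separately inside each gate. If CD201⁻ cells replace CD201⁺ cells while totals hold, suspect marker loss before concluding that cells departed.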